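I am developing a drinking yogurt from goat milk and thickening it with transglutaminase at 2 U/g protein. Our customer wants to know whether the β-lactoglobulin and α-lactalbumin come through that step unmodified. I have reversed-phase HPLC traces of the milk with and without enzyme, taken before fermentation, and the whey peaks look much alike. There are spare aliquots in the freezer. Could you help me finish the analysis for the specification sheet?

Hold off on writing "unmodified". After transglutaminase treatment, whey peaks can persist or even grow while the monomers disappear, probably because cross-linked products elute with them. That evidence comes from cow milk, so test yours by separating the proteins by size.

Thaw treated milk and an identically heated, enzyme-free control, and load equal amounts on non-reducing SDS-PAGE beside standards. Using calibrated densitometry, divide each treated whey monomer amount by its control value. Weaker bands indicate modification despite the matching traces. Until then, the sheet should say that preservation is unconfirmed.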